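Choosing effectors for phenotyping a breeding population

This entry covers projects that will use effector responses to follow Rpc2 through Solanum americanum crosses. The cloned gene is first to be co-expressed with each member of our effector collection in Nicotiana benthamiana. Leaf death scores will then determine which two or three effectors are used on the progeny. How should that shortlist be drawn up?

Rpc2 kills wild-type N. benthamiana tissue without any effector, because it activates the plant's own NRC helpers. Every effector would look positive there, and you could end up phenotyping the progeny with effectors unrelated to Rpc2. Changing the promoter may not help, as Rpc2 still kills under the SaNRC4a promoter.

1. Infiltrate Rpc2 alone, beside empty vector, into wild-type and nrc2/3/4 leaves at several Agrobacterium densities. Expect death only in wild type, which confirms that your construct's background depends on the resident helpers. If death fades at low density, a lower dose may suffice, provided that effector responses survive.

2. Screen in nrc2/3/4 leaves, co-delivering Rpc2, 35S-driven S. americanum NRC2 and one effector at an OD600 of 0.2. This is the essential step, since this combination leaves tissue healthy until a recognized effector is supplied. Check the helper's species on the tube, because N. benthamiana NRC2 brings the unwanted death back.

3. Include Rpc2 plus helper without effector on each leaf. A dead test spot is informative only when this control stays healthy.

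4. Score at three days. Expect clear death at positive spots and no visible background.

5. Retest each hit with an unrelated sensor and the same helper. An effector that also kills there cannot be credited to Rpc2.

6. Co-express Rpc2 and each candidate in the susceptible S. americanum accession SP2271 at an OD600 of 0.5, and score at five days. The knockout assay may not detect every recognized effector, so include plausible candidates that were negative. Use PcE99 as the positive control, since Rpc2 responds to it there.

7. Record the remaining negatives as inconclusive. Take forward the effectors that cause Rpc2-dependent death, giving priority to PcE99 if the trait being followed is Phytophthora capsici resistance.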